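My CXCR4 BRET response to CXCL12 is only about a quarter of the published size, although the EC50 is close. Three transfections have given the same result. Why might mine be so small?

Most likely your donor to acceptor ratio or detection setup differs from the paper's. A matching EC50 across three transfections suggests that the ligand and receptor are fine, and absolute BRET changes transfer poorly between labs.

In order, I'd consider these:

- You may have too much donor, so uninvolved molecules dilute the signal. Reduce the donor DNA and try ratios from 1:3 to 1:20.
- Filters, luciferase, acceptor and linkers can each change the window severalfold. Compare yours with their methods, and check whether they report net BRET, milliBRET or percentage change.
- You may be missing the peak. Run a 30 minute time course at 37 °C with 100 nM CXCL12.
- Your cells may be short of a partner protein. For arrestin recruitment, try adding GRK2 or GRK6, and check whether the authors did.

One plate with the ratio series, read kinetically, tests both expression and timing. If you're measuring arrestin recruitment to acceptor-tagged CXCR4 and vehicle BRET is well above donor-only, also try 10 to 100 times less receptor DNA, in case recruitment without ligand is using up the window. Include a BRET pair with a known window if you can borrow one. If that is also small, suspect the optics, whereas if only CXCR4 stays small, request the authors' exact plasmids.

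If your response is already well clear of the noise and is blocked by AMD3100, you have a usable assay. Normalise to the CXCL12 maximum on each plate and carry on, as you don't need to match their number.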